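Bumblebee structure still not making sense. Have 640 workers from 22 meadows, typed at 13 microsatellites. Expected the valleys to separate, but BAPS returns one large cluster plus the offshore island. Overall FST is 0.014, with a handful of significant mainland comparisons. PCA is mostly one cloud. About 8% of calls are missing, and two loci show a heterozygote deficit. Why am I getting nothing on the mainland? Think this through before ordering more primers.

Most likely there is very little mainland structure to find. Bumblebee queens and males disperse well, and my FST of 0.014 includes the island, so the mainland figure is probably lower still. BAPS rarely separates groups that similar, the PCA agrees, and 210 mainland comparisons (if the island is one meadow) could give about ten significant results by chance.

Before buying anything, I'll work through these in order:

1. I'll identify sisters in COLONY, using haplodiploid settings, and keep one per nest, since families can inflate differences between meadows.
2. I'll check the two suspect loci for null alleles in FreeNA and rerun without them. Missing calls concentrated at those loci would support nulls, whereas gaps concentrated on one plate would call for repeat PCRs.
3. I'll recalculate mainland FST with a confidence interval and correct the pairwise tests for multiple comparisons.
4. I'll test the valleys directly with AMOVA and plot FST/(1 − FST) against log distance, since clustering can miss a gentle gradient.
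5. I'll try group-level BAPS or STRUCTURE with LOCPRIOR, both more sensitive to weak differences.

If a valley effect emerges and I need to resolve it, thousands of SNPs would help far more than a few extra microsatellites. Otherwise, my result is a mainland with little detectable differentiation and a distinct island, and the primers can wait.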